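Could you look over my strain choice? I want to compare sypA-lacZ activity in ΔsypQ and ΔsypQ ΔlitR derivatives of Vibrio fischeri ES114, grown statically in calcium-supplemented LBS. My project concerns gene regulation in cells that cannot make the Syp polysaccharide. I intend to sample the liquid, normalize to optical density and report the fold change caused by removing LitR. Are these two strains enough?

Yes, that pair answers your question. Extra strains become necessary when a nonclumping mutant is meant to represent a normal biofilm. In your growth conditions, removing LitR raises the sypA signal about twofold without sypQ, yet hardly raises it in matrix producers, so the first result cannot simply be carried over to the second population.

Your subject, however, is the polysaccharide-deficient cell itself. These strains are not standing in for anything, and their response is exactly what you want to measure.

Grow independent cultures of both strains side by side, with a promoterless control in the ΔsypQ background. Harvest at the same time, mix each culture, read its optical density and assay an aliquot for β-galactosidase. Subtract the control's normalized activity, then divide the double mutant's value by that of the sypQ single mutant. Give the ratio with its uncertainty across cultures.

Go ahead with ordinary liquid sampling, and describe the result as the effect of LitR on the reporter in cells lacking sypQ.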